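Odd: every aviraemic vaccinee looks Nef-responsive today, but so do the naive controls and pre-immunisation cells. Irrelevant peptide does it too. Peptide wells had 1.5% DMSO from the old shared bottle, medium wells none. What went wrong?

The DMSO is almost certainly responsible, since the signal follows the solvent regardless of peptide or immune status. The old bottle may carry endotoxin or another contaminant, and 1.5% is high enough to stress cells and distort readouts.

Run naive cells with medium, old and fresh DMSO at 1.5% and 0.2%, and freshly dissolved peptide.

- If only old DMSO gives signal, replace it and every stock made with it.
- If both do at 1.5%, concentrate your stocks to keep final DMSO below 0.5%.
- If only peptide does, suspect contaminated peptide or diluent and try new lots.

Today's Nef results are uninterpretable, so repeat with matched DMSO in every control, using single-use aliquots. Test the fix before thawing more pre-immunisation cells.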